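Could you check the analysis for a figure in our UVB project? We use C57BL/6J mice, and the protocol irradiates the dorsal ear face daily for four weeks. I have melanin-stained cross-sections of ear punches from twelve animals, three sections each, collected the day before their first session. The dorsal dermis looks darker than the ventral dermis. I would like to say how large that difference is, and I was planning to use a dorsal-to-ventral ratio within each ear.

A ratio between faces misleads when it is used to estimate the effect of repeated one-sided UVB. The shaded dermis can then lose melanin, so the denominator shrinks and the apparent gain is exaggerated. Your punches were taken before any irradiation, so neither face can have responded to the lamp. You are asking about a natural difference between two sides, and your paired comparison answers that directly. This figure needs no sham group or correction.

1. Use sections cut perpendicular to the surface from a consistent position on the ear. Exclude folds and tears, and keep the staining, imaging and threshold settings uniform.
2. Outline the dermis on each side of the cartilage, leaving out the epidermis. Apply the same rule for excluding hair follicles on both sides.
3. Measure melanin-positive area per millimeter of ear length, together with area fraction. The first reflects the amount of pigment and the second its density, and they may disagree if one dermis is thicker.
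4. Average the three sections so that each mouse contributes one dorsal value, D, and one ventral value, V. Your sample size is twelve.
5. Calculate ln(D/V) for each mouse, then the mean and standard deviation of those values. The 95% confidence interval is the mean plus or minus 2.20 times the standard deviation divided by the square root of twelve.
6. Exponentiate the mean and both limits to obtain the geometric mean ratio and its interval. If any ventral values are near zero, use the paired differences, D − V, instead.
7. Plot the twelve pairs with a line joining the faces of each ear, so that readers can see how consistent the difference is.

If the ratio's interval lies above one, you can report that the dorsal dermis holds more melanin than the ventral dermis at that site in untreated ears.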